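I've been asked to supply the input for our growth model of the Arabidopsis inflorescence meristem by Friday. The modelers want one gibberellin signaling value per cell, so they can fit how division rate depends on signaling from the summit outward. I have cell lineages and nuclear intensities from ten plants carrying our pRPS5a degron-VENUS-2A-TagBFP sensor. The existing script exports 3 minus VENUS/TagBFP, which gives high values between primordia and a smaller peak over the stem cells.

Exporting those values now could assign too much signaling to the slowly dividing stem cells and distort the fitted relationship. This cassette's ratio sags at the center even with the degron removed, and the script would turn that sag into a peak.

So I need a matched nondegradable line, expressed in the meristem and imaged under our sensor conditions. I'll align the apices, normalize each control to its peripheral median, and average by position to get B(x). The export becomes 3 − R/B(x), where R is VENUS/TagBFP, provided 3 exceeds every ratio. That assumes equal multiplicative bias in both lines and isn't validated, so I'll request fits with and without the central cells.

I'll also divide the sensor's mean uncorrected center/periphery ratio by the control's, bootstrapping plants from both. The central peak counts as signaling only if the result is convincingly below one.

If I can't get control images by Friday, I'll send the peripheral values, where the baseline is nearly flat, and mark the center as unresolved.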